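When does a low reading describe the preparation more than the specimen?

Brain extracts from mice with loose amyloid plaques can outrank other models for aggregates after a moderate spin, yet come last after ultracentrifugation. The harder spin probably sends dispersed plaque fragments into the discarded pellet.

Long mineral fibres can badly injure mouse lungs while only modest numbers of immune cells appear in fluid washed from the airways. Congested regions may keep their cells.

Both assays see only what is recovered, and recovery depends on the target's physical state.

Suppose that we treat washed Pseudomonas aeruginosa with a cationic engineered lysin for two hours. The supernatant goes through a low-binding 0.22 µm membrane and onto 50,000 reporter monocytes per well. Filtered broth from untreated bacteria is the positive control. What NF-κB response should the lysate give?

| Case | Recovery step | Possibly left behind |
|---|---|---|
| Brain | Hard spin | Plaque fragments |
| Lung | Wash | Trapped cells |
| Lysate | Filter | Lysin-bound debris |

Expect a misleadingly weak response, perhaps none. Low-binding membranes still exclude by size, and active broth says nothing about losses from lysate.

**Key point:** Filtration can erase a lysate's NF-κB signal. This rests on one lysin and strain, and aggregation is only the proposed reason.

**Procedure:** Test unfiltered material. Establish sterility by plating 100 µL with the lysin neutralized, requiring no growth overnight at 37°C. Keep the filtrate as a paired comparison, and if it reads lower, draw conclusions from the unfiltered portion.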